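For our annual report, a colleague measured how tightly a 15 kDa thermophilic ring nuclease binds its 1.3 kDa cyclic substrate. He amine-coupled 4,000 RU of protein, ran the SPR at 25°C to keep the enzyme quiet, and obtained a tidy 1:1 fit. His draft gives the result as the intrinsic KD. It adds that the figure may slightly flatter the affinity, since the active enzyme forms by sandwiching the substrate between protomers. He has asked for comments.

What stands out is 4,000 RU of randomly oriented protein that becomes a nuclease when its protomers meet. At that loading, neighbours may assemble, cut the substrate and shed the products, which the software scores as dissociation. His caveat therefore probably points the wrong way. Sandwiching may add no detectable tightening, and true binding could be tens of times stronger than reported.

Working at 25°C is no guarantee. The error is about 1 + f × kcat/koff, where f is the share of bound substrate in active assemblies, so sluggish catalysis still dominates if release is slower.

The essential revision is a loading series. He should couple about six twofold dilutions spanning 1 µM to 30 nM. Expected Rmax is immobilised RU multiplied by the ligand-to-protein mass ratio, so 150 RU would yield at most 13 RU, which he should compare with his noise.

He also needs an analogue that remains intact by HPLC after incubation with the enzyme. A fully 2′-fluoro version is appropriate if the ribose 2′-OH makes the attack. Both compounds should pass over each surface in single-cycle mode, starting with threefold increments across 0.1 to 200 nM, 120 s contacts and a 600 s dissociation.

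He should then plot each 1:1 KD against loading. A native value that declines as the surface thins, beside a steady analogue value, points to turnover. The report should carry the native plateau, checked for agreement with the analogue. Should the signal fade before it levels, he can state an upper bound and offer the analogue's KD, noting that fluorination may shift it. An analogue value that drifts with loading calls for checks on mass transport and avidity.

Finally, he should cross-check by anchoring the protein through one biotin on the stacking face opposite the pocket to obstruct assembly. The precedent for this artefact is slim and indirect, so these controls must settle whether it affects his enzyme.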